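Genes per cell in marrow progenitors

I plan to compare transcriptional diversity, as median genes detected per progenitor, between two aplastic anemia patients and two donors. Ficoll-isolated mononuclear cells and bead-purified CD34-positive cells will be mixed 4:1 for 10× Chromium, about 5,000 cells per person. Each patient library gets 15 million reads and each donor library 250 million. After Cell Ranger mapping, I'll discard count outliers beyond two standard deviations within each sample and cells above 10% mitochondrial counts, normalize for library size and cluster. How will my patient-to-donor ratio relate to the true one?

A gene is detected only if at least one of its transcripts is captured and sequenced, so genes per cell rises with depth until the library nears saturation. Is the depth difference here large enough to matter? Patients get about 3,000 reads per cell and donors about 50,000, a roughly seventeenfold gap that coincides exactly with disease status. At 3,000 reads, a progenitor might show roughly 500–1,200 genes, whereas the same cell at 50,000 could show several thousand.

The processing will not remove this gap. Outlier filtering acts within each sample, and library-size normalization rescales counts while leaving zeros as zeros. Shallow patient data may also make progenitors harder to identify.

Your patient-to-donor ratio will therefore be well below the true one, plausibly by severalfold, and patients would appear less diverse even if they were identical to donors. Sequence the patient libraries to matching depth, or downsample donor reads to equal reads per progenitor before counting genes, and then compare matched progenitor subtypes person by person.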